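Does putting living samples into the same conditions make them comparable? Marrow from mice lacking certain genes throughout the body can yield excess bone-resorbing cells in defined medium, although removing those genes after harvest has no detectable effect. The precursors were possibly primed or enriched while still in the animal.

A primate retina, meanwhile, can answer the same faint flash in the same darkness more strongly late in a recording. Light seen in the interval has probably loosened a brake in the circuit. The proposed mechanisms differ, but each sample may retain something of its former surroundings.

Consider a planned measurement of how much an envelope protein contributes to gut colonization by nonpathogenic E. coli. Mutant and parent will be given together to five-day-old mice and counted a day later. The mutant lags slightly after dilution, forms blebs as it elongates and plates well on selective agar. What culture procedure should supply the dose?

The undecided step is the one just before measurement, where cells acquire properties that they won't instantly shed. Growth phase is to these bacteria what the donor is to marrow, or past light to retina. Envelope mutants in particular can appear sound when stationary, and may face intestinal stresses before growing again. An overnight dose can then greatly understate the protein's contribution, though this is not established for every mutant.

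There is no history-free culture to use as a reference, so test two defined histories. Compete stationary mutant against stationary parent, and exponential against exponential. Because the mutant lags, time each harvest from its own growth curve, and confirm morphology at dosing. Equalize viable counts, express recovered ratios relative to plated inputs, and withhold any claim that the protein matters little unless both indices lie near one.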